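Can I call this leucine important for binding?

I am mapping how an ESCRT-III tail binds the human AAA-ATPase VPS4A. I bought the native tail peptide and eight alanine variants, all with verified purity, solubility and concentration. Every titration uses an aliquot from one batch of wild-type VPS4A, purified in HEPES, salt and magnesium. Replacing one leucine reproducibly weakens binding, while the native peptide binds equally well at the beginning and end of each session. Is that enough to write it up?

Yes, you can report that the leucine contributes to binding under your assay conditions.

There is a reason for caution when the mutations are in the ATPase itself. Each variant is then purified separately and may respond differently to having no nucleotide in the buffers. That can create or mask a defect, so those comparisons call for purifying every protein both with and without ADP.

Your substitutions are in synthetic peptides, and all of them meet the same batch of enzyme. Whatever purification did to that VPS4A is common to every titration, and your native peptide shows that it remains able to bind. You do not need a second purification condition for this claim.

Fit the replicate curves as usual and give each dissociation constant with its uncertainty. Express the effect as Kd for the variant divided by Kd for the native peptide. If the weak peptide never approaches saturation, give a lower bound on its Kd. As with any alanine scan, weaker binding alone does not prove direct contact.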